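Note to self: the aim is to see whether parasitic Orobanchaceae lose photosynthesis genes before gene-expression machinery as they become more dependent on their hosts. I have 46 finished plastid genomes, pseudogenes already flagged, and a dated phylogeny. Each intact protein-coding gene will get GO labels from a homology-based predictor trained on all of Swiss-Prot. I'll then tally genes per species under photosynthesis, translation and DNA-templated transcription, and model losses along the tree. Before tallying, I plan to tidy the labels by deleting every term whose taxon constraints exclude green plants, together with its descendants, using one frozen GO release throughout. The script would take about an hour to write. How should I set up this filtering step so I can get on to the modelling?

Your model will see three counts per species, drawn from at most about eighty distinct plastid protein-coding genes. So the first question is how this filter could change those counts.

A predictor trained on all of Swiss-Prot may well attach animal or bacterial terms to plastid proteins. Most of these will lie outside photosynthesis, translation and transcription, and you would never have counted them. Deleting them tidies the file while leaving the result untouched.

What about an excluded term lying beneath one of your three categories? Its parent is valid in plants, and is probably the right label for the gene. If ancestors have already been added, deleting the child changes nothing. If they have not, you could remove the gene's only route into its category and create a false loss. Freezing the release prevents version drift, but does not give the filter more to do.

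Now picture the predictor's confidence cutoff. Set very loosely, it admits wrong labels that are perfectly legal in plants, which your filter would retain. Set very strictly, it drops divergent sequences first, and those are likely to belong to the most host-dependent parasites. Labels could then disappear along the very gradient you are studying, even though the genes remain intact. Taxon constraints address neither problem.

Missing sequence and dead genes are smaller worries, since your genomes are finished and the pseudogenes are flagged. Those annotations also give you gene names, and in plastids the names largely settle function: psa, psb and pet serve photosynthesis, rps and rpl serve translation, and rpo serves transcription.

I would skip the filter and spend the hour on one table assigning each gene name to a category, applied identically to all 46 species. Check once that every intact gene maps to a row, with deliberate assignments for atp, ndh and rbcL, then start modelling. I am quite confident that omitting the filter will cost your analysis nothing.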